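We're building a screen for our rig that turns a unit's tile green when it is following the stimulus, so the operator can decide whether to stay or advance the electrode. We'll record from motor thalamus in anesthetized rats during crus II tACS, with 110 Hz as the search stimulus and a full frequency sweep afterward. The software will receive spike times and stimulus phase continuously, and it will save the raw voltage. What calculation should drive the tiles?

Your phase stream comes from cells firing at preferred points in each current cycle, and near 110 Hz most responsive cells in this preparation have two such points, roughly opposite each other. Their vectors cancel in the usual phase-locking value. A tile driven by that value could stay dark for a tightly locked cell, and the operator would move past it.

Keep a buffer of N spike phases θ for each unit, and clear it whenever the frequency changes. At every frequency, update both PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Doubling brings opposite peaks together, while PLV1 serves the single-peaked responses. A workable trigger for green is max(PLV1, PLV2) > 4.2/√N. Display both scores, N and the phase histogram, and label dark tiles "not detected so far."

When a green tile has the higher PLV2, mark it "two peaks, unchecked for artifact," since leftover artifact or missed spikes can create that shape. Have the operator hold position and view waveforms and residual artifact by phase. If they are clean, keep the unit and run the sweep; otherwise, correct the artifact removal and rescore it.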